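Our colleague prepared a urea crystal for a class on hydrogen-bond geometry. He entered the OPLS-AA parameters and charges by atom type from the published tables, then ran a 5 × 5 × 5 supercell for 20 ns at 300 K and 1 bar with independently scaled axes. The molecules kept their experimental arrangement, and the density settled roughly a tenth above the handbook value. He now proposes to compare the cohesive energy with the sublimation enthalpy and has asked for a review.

Rejecting this run for its high density would discard a usable model. Dense amorphous urea is a concern with LigParGen, whose much stronger calculated charges appear to destroy the lattice while leaving the energy believable. His charges came from the tables, however, and the packing survived dynamics. Overpacking of this size is ordinary for fixed-charge urea models.

He should proceed as proposed. Using mean potential energies at 300 K, he can calculate E(crystal)/N − E(isolated molecule) for his N molecules, compare its magnitude with the sublimation enthalpy, and report the density alongside it.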